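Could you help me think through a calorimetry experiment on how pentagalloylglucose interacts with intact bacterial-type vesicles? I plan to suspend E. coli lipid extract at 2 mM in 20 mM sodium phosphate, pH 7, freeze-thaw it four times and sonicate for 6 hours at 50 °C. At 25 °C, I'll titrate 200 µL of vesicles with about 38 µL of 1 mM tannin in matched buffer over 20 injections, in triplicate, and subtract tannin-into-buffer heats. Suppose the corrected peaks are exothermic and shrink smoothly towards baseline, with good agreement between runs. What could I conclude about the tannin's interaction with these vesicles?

You could conclude that pentagalloylglucose associates with these vesicles, that the interaction releases heat at pH 7 and 25 °C, and that the membrane takes up progressively less of each addition as it becomes loaded.

The blank subtraction removes the heat of diluting the tannin, so what remains depends on the lipid. A smooth, reproducible decline is what you expect as the accessible surface fills.

Tannins can bridge or disrupt membranes, so it is worth asking whether the heat comes from that instead. You add 38 nmol of tannin to 400 nmol of lipid, reaching only about one tannin per ten lipids, which is well below what detergent-like solubilisation usually takes. The vesicles are also negatively charged and repel one another in this dilute buffer. Most tellingly, your largest heats come first, at roughly one tannin per 200 lipids, and there is no later bump or change of sign to suggest a second process. Any modest clustering late in the run would itself follow from binding, so it would not change the conclusion.

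Plot the integrated heats per mole of tannin against the tannin-to-lipid ratio and, if the curvature constrains it, fit an apparent affinity, enthalpy and number of lipids per tannin. State whether you counted total or outer-leaflet lipid. These values describe the overall association, without distinguishing headgroup binding from shallow insertion.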